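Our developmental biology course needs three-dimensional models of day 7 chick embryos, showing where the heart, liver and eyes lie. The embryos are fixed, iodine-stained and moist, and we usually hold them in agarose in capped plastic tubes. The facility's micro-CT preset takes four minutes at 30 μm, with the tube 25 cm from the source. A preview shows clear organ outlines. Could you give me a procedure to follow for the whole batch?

The standard routine is to mount firmly, let the sample settle and correct drift in software, and its weakness is that it cannot undo changes in tissue shape. That matters in submicron work, where hours of radiant heat from a nearby source can blur and deform single-cell layers. There, you would wrap the tube in reflective Mylar and support the tissue in cocoa butter, which gives an even background although it is crystalline.

Your embryos will be 25 cm from the source for four minutes. Heating from the source will be negligible for organ outlines at 30 μm, so go ahead with your usual mount.

1. Rinse off surface stain briefly and embed each embryo in agarose that has cooled to just above setting. Mount shortly before scanning, because iodine gradually diffuses into the gel.
2. Remove bubbles, let the gel set and cap the tube to prevent drying.
3. Let the tube reach the scanner's temperature, especially if it has been refrigerated.
4. Fix it firmly to the stage and confirm that the embryo stays in view through a full rotation.
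5. Run the normal source warm-up and detector calibration.
6. For the first embryo, compare two projections at the same angle a few minutes apart. If it has shifted, look for a loose holder or unset gel.
7. Run the preset and reconstruct, applying drift correction if needed. Inspect the slices for doubled edges and unstained centres before continuing with the batch.
8. Threshold the embryo from the gel, separate touching organs by hand and export the surfaces.

Tell the students that fixation and staining can shrink tissue. The models will show how the organs are arranged, but their volumes may be smaller than in life.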